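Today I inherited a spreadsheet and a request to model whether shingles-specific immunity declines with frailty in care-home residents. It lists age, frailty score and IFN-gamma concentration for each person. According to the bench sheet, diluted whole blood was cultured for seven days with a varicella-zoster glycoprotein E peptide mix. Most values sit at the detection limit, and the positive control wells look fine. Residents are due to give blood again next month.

What catches my eye is peptides spending seven days in whole blood. They probably get degraded before they can sustain T cell expansion, so these zeros need not mean lost immunity. Modeling them could bury a real frailty effect.

For next month I will request low-endotoxin recombinant glycoprotein E at 5 µg/mL and fit my model to those readings. The mix can serve for overnight or PBMC work.

This effect is not firmly established across laboratories, so first we will compare both preparations, overnight and at a week, in a few known responders.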